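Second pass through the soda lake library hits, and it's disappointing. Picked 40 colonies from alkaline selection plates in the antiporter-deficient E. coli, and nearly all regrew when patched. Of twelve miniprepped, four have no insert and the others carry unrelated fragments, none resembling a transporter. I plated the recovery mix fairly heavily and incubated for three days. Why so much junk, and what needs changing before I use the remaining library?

Most likely your selection let the host through. A heavy inoculum lowers the local pH, carried-over recovery medium can help cells along, and three days gives marginal growers time to appear while alkaline plates absorb CO2. The other likely contributor is chromosomal suppressors. Patching excludes neither, because a thick patch also protects itself.

To distinguish them, spot dilutions of a few empty-vector hits beside fresh vector transformants. If only the hits grow, they are suppressors. If both behave alike, blame the plates or crowding. Also retransform the eight insert-bearing plasmids into fresh host, since a real hit need not resemble a transporter.

Before spending more library, run a mock selection with vector and a known antiporter at your intended plating density. Use fresh, well-buffered plates, check their surface pH, and titrate the salt. For sodium antiporters, 0.2 M NaCl at pH 7.5 is a good starting point, with alkaline tolerance tested afterwards. For potassium antiporters, include pH 8.0 plates without added KCl, since the KCl in LBK can let the host grow at that pH, at least in broth.

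Make competent cells from a verified salt-sensitive colony kept in LBK at pH 7. Wash the recovery mix, spread it at least tenfold thinner, and pick by 48 hours, counting total transformants on a permissive plate.

If background persists, pool the colonies, extract plasmid, retransform and select again, which leaves host suppressors behind. Try that with your existing plates too, as it could rescue real hits without using any library.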